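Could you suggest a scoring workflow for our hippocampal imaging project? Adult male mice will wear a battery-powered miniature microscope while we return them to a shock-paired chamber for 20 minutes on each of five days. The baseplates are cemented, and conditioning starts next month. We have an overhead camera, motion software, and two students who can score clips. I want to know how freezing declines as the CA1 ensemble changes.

First find out whether freezing can be scored with that microscope on. Even an adult male may rest a heavy device on the floor or wall, nose down or head tilted. He could then be resting or freezing, and your students could agree without being right. Counting those bouts may hide the decline, while dropping them loses real freezing.

Evidence for this is only qualitative and gives no safe weight, so test your own assembly.

1. Weigh the microscope, battery, baseplate, and cement together.
2. Before conditioning, film habituated mice from above and from the side for all 20 minutes, with and without the microscope. Compare locomotion, immobility, and propping.
3. If it causes propping or adds immobility beyond daily variation, try a lighter microscope or a counterbalanced tether with a commutator, and film again.
4. Calibrate the software only once posture is normal. Report doubtful time separately and analyze it both ways.

If doubtful bouts stay common, measure freezing in a separate, unequipped cohort under the same protocol. You can still compare ensembles across days, although you lose alignment to individual bouts.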